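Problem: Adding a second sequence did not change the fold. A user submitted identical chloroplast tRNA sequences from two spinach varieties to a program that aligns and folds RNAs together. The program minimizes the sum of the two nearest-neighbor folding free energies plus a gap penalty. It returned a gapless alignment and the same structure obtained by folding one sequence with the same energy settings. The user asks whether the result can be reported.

Explanation: Identical inputs can cause trouble for pairwise grammars trained on diverged homologs, which apparently learn to favor pairing at conserved positions and so add false pairs without finding more true ones. This program scores only free energy and gaps, so conservation earns no pairing reward. With identical sequences aligned without gaps, every candidate structure's energy simply doubles, and the best structure stays the best.

Action: Nothing needs repair. Report the fold as an ordinary minimum free energy prediction. The second variety neither biases the result nor supplies independent support for it.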